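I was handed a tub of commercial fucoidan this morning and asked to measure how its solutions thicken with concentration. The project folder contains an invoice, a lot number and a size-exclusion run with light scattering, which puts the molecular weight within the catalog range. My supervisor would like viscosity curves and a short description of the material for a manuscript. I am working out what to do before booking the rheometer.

My only evidence that this is fucoidan is the label. The size feels reassuring, but a powder with none detectable can still give a respectable molecular weight. If the tub were mostly mannitol, I would expect little thickening, and I might wrongly blame short chains. I need to see fucose and sulfate first, in the powder as delivered. Dialyzing it would be wasted effort if the polymer is absent.

Infrared is quickest, so I will start there. I want the sulfate band at 1210–1260 cm⁻¹ and will be worried if it is missing. A band around 1620 cm⁻¹ would suggest uronic acids. I cannot lean on 1000–1100 cm⁻¹, where mannitol absorbs as well.

For sugars, I will give 10 mg two hours at 120 °C in 2 M trifluoroacetic acid, dry it, redissolve it and filter it. That goes onto the anion-exchange column with pulsed amperometric detection, along with standards for fucose, glucose, mannitol and uronic acids. I will also inject unhydrolyzed solution to see what is already free. Fucose ought to be a major component, and mannuronic and guluronic acids would point to alginate. I must calculate per gram of powder, because a share of the detected sugars is not purity.

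Then I need combustion values for carbon and sulfur, with plasma emission spectrometry if sulfur is very low. I will estimate sulfates per sugar as 2.25 × (%S/%C), remembering that this treats every residue as six carbons and all sulfur as bound sulfate. I have no validated pass mark, so I will look for agreement among the three methods and try to borrow a verified fucoidan for comparison. Whatever we cannot run here, I will send out.

If fucose or sulfate is absent, I will order a replacement. If other components dominate, the manuscript will call it a mixture. For now, my draft reads "sold as fucoidan, identity unverified," with the lot number and concentrations in mg/mL. Molarity and any discussion of chain length will wait.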